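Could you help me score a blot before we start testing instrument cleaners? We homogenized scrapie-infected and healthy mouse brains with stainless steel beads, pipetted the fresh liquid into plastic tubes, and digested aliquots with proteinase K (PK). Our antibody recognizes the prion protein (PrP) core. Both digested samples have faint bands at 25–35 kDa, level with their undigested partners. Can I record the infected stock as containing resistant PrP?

Bands like these arise when PK leaves some full-length protein uncut. PrP dried onto steel and digested there can be resistant without shifting, provided matched uninfected carriers clear. Your beads only ground the tissue, however, and digestion took place in liquid, so the usual criterion applies. Signal surviving in healthy brain points to incomplete digestion. Repeat with fresh PK, titrating until the healthy sample clears. Record the stock as resistant only if it retains a core shifted down about 6–8 kDa, to roughly 19–30 kDa.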